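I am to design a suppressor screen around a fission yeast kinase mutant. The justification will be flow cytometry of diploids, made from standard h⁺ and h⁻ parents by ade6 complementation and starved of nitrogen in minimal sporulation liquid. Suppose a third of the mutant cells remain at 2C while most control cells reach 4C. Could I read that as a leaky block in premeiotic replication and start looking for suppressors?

First I should rebuild both diploids from nonswitching H1Δ17 parents, with a different antibiotic marker linked to each mat1 allele, and select on both drugs. Even wild-type ade6 diploids can contain cells that mate or fail to express both mating types, probably through mat1 instability. My histogram cannot separate blocked cells from cells that never began meiosis, so I might be screening against a defect that isn't there. How often that happens is unknown. I will repeat the profiles, confirm meiosis under the microscope, and start the screen only if the partial block persists.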